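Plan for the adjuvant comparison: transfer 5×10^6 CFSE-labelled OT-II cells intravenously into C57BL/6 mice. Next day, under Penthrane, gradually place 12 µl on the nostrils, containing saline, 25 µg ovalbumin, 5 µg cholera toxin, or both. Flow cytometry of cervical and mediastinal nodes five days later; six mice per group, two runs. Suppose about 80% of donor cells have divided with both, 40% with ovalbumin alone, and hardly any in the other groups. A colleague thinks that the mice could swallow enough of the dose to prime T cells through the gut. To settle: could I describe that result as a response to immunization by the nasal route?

Some of a nasal dose does run back into the pharynx and get swallowed, so the useful question is whether that amount could prime anything. A volume of 12 µl, given gradually, should stay mostly in the upper airway. Even if a mouse swallowed all of it, the gut would receive only 25 µg of ovalbumin. Feeding protocols generally use milligrams to tens of milligrams to drive substantial OT-II division, because most of the protein is digested and very little is absorbed intact. The entire dose here is roughly a hundred to a thousand times smaller, and the swallowed share would be smaller still.

Cholera toxin is a good oral adjuvant, but it is unlikely to make up that shortfall in antigen. It also could not explain the 40% of cells that divided with ovalbumin alone.

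The sampling sites fit nasal priming too. Cervical nodes drain the nose, and mediastinal nodes drain the lower airway, whereas gut priming begins in Peyer's patches and mesenteric nodes. Divided cells can recirculate by day five, but the gut would first have had to generate a large response from that trace of protein.

Yes, this can be described as a response to immunization by the nasal route. Intranasal ovalbumin induced antigen-dependent OT-II division, and cholera toxin raised the divided fraction of recovered donor cells from about 40% to about 80%.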